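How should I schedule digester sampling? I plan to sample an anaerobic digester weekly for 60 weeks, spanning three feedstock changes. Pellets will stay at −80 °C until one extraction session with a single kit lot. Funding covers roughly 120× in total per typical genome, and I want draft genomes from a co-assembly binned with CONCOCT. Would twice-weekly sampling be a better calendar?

Best answer: Extraction batch effects are what people usually fear in a long series, but your single session takes care of those.

Notice instead that every added date takes reads from the others. Extra measurements supply extra contrasts, but an analysis built for well-measured quantities can mistake counting noise for pattern as they approach zero.

Weekly sampling gives you 2× per date, and twice weekly gives 1×. CONCOCT's pseudocounts and logarithms can distort profiles at those depths, especially for short contigs and scarce organisms. You could double your bench work and get poorer genomes for the rare syntrophs. For digesters that is only a suspicion, and results vary between labs.

So choose the calendar and binner together, because many shallow samples can make a coverage-based tool less accurate. Freeze material weekly, but start by planning libraries for 10–20 dates at 6–12×, spread across the feedstocks, each with its own coverage profile. Check that choice by simulating a similar community at 120× over 5, 10, 20, 40 and 80 samples and comparing precision and recall. If you need every week to catch transient organisms, keep all 60 and bin the raw read counts with a multinomial mixture such as MetaGen, which can benefit from the additional dates.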